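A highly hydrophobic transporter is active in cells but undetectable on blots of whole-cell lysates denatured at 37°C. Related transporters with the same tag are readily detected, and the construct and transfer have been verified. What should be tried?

Try denaturing at room temperature first. Even 37°C can make a very hydrophobic protein undetectable, probably through aggregation, while its relatives blot normally. Use a fresh pellet, since aggregation may be irreversible. Digest with DNase, add sample buffer, and compare aliquots held at room temperature and 37°C for 45 minutes, including untagged cells and a long exposure.

If neither gives a band, try a membrane preparation, since activity can come from very little protein. Pellet cleared lysate at 100,000 g for an hour and load 20 to 40 µg of unheated membranes beside a detectable relative. If that is blank, consider these causes:

- Extraction may be poor. Solubilise in 1% DDM, and blot the pellet and stacking gel too.
- The tag may be masked. Dot blot the extract with and without 8 M urea, which also bypasses gel entry.
- The tag may be cleaved. Add fresh protease inhibitors, or move it to the other terminus.

Failing those, use targeted mass spectrometry or a GFP fusion with in-gel fluorescence.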